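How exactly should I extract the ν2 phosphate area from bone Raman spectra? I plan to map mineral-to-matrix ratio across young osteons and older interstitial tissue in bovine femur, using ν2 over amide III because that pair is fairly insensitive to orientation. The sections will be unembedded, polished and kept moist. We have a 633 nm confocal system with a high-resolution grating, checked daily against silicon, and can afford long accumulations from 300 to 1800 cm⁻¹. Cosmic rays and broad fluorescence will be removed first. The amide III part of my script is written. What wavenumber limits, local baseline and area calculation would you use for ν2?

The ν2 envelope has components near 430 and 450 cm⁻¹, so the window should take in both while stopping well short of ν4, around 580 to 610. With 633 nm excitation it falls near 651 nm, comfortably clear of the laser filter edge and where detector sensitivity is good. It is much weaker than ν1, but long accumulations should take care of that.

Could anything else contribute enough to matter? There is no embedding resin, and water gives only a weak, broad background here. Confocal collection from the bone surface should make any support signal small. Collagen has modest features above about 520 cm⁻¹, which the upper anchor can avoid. What about the lower anchor? Putting it at the foot of the band assumes that only background lies there. Any matrix signal would matter, because its share differs between your young and old tissue.

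Reasoning cannot say whether that spot is empty, but limited experimental evidence from bone points to an organic shoulder near 393 cm⁻¹, spanning about 380 to 410. Integrating it inflates mineral-to-matrix, especially in young osteons, while anchoring on it subtracts real phosphate. A narrower window still includes some matrix, so I would separate it by fitting, with these empirical starting values.

Extract 375 to 500 cm⁻¹. If background remains, first subtract a line anchored at 370 to 378 and 495 to 505. Fit the mean spectrum with five non-negative Gaussians: an organic one confined to 388 to 397, and four for phosphate starting near 420, 430, 450 and 460. Limit the phosphate widths so they cannot swallow the shoulder. Then fit every pixel with centres and widths held near those results.

Your ν2 area is the sum of the four phosphate areas only, each 1.0645 times height times full width at half maximum. Before dividing by amide III, check that the residuals are featureless from 380 to 410 and that the sum holds steady across different starting values.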